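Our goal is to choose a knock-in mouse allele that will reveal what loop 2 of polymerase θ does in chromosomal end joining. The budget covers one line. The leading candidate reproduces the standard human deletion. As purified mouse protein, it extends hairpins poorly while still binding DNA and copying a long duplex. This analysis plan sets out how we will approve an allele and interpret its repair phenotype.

Approval will wait until we know which missing residues cause the defect. The standard boundary may remove a primer-contacting arginine, in which case we could spend the budget studying one lost contact and attribute it to the loop. Binding and long-duplex synthesis can survive either loss.

We will first map both endpoints onto a DNA-bound structure and mark neighboring contacts. We will then purify an interior deletion preserving them all, the standard deletion with only the arginine returned, and an otherwise intact arginine-to-alanine mutant. A thousandfold titration alongside wild type and the original candidate will establish how much of each gives equal hairpin extension.

An active interior deletion and add-back, together with an impaired point mutant, will implicate the hinge and disqualify the original candidate. A folded but impaired interior deletion will suggest that the body contributes. Either way, the interior deletion is the allele that addresses our question.

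Hairpin activity cannot establish what happens in chromosomes, so we will repeat the construct comparison in cellular end-joining assays before ordering mice.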